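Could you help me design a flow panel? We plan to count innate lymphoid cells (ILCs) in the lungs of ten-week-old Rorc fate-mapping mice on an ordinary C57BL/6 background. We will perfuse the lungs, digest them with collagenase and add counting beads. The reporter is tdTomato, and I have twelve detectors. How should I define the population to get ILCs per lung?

Start with how much you are asking of that reporter. It records a gene's past activity, and several lineages can share that history. Whenever such a label is taken as an identity, the count absorbs the other cells that carry it. Neuroscientists meet this with Aldh1l1-CreERT2, a mouse line known for deleting genes in astrocytes, which also acts in the Schwann cells of tongue nerves.

Your other labelled population is αβ T cells, which vastly outnumber ILCs. They can lower CD3 and their receptor together, so staining for both still lets some through. A small leak from so large a pool could inflate your count severalfold.

Expect T cells to form roughly 40–80% of a conventional gate, and remove them with CD5, which remains bright when the receptor fades. Give it a detector of its own, since dim cells are harder to resolve in a dump channel. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, tdTomato-positive cells, then keep the CD5-negative ones. Draw that line using a fluorescence-minus-one tube and each sample's T cells. Calculate cells per lung from this final gate, and publish the CD5 plot alongside the counts.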